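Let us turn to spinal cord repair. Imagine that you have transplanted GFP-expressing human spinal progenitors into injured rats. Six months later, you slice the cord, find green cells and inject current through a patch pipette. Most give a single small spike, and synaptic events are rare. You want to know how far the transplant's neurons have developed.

Ask which neurons never reached your pipette. Differentiating cells can silence GFP, even at AAVS1, so following the green may bypass mature, connected neurons and undersell the transplant. The evidence is slim, so check your own tissue. Identify neurons by human nuclear antigen and MAP2 first, and then count how many have enough native GFP to target. If only half do, your recordings speak for that half. Patch the dark cells, fill them, and confirm afterward that they are human neurons. Until you have, limit your conclusion to green cells.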